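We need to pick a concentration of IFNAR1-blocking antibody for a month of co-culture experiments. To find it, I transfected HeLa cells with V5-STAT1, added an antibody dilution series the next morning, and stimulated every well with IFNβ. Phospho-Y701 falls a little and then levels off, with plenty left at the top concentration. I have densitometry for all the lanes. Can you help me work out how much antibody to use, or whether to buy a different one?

Hold off on the purchase until you know what complete blockade looks like in this assay. STAT1 expressed at high levels from a plasmid can be phosphorylated at Y701 independently of IFNAR1. If that explains your plateau, the antibody may already be working fully, and adding more will achieve nothing. The phenomenon is poorly characterized and inexplicably missing in some laboratories, so incomplete blockade remains possible too.

First, put IFNAR1-knockout HeLa cells through your present protocol beside the wild type, with and without IFNβ. Add empty-vector and untransfected versions of each condition. Whatever signal remains in the knockout is beyond the reach of a receptor antibody.

Second, and most important for choosing the dose, redo the dilution series in untransfected cells. HeLa cells have their own STAT1, which is the readout most likely to depend on the receptor. Include an isotype control and an unstimulated partner at every concentration.

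Third, if the co-cultures require V5-STAT1, try less plasmid or a weak inducible construct to approximate natural levels. Accept the setup only when knockouts are nearly blank and wild-type cells respond well, since lower expression has not been shown to cure the problem.

Fourth, use whole lysates and score the two forms of STAT1 separately, switching to a bulkier tag if they overlap. A V5 pulldown would retain the background. The cells' own STAT1 can also be activated in transfected wells, so it cannot replace untransfected controls.

Fifth, calculate induction as (phospho/total with IFNβ) ÷ (phospho/total without IFNβ). Unblocked wild-type cells should greatly exceed one, while knockouts should sit around one.

Finally, examine any basal signal. Secreted interferon is likely when empty vector triggers it only in receptor-bearing cells. Overexpression is likely when it climbs with STAT1 plasmid even in knockouts.

Choose the lowest antibody concentration that reliably brings stimulated endogenous phospho-STAT1 down to the knockout level, and confirm that it holds in co-culture.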